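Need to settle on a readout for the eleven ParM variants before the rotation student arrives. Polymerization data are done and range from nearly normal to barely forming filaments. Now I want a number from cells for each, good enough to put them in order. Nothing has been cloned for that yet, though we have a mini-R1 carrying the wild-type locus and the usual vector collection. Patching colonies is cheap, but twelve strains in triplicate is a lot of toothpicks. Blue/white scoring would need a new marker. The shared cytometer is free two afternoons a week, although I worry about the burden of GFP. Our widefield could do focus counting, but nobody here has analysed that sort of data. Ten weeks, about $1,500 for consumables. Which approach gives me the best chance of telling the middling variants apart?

I'd use the cytometer to measure plasmid loss over time. Patching 100 colonies gives about ±10 percentage points near 50% retention, which will blur your middling variants, whereas 30,000 cells makes counting error negligible. GFP burden should be similar across variants, so it is unlikely to reorder them.

- Spend three weeks cloning. Add moderately expressed, constitutive sfGFP to the mini-R1, then make the variants and a par deletion from that parent. Check that it lacks hok/sok, which would hide losses.
- Pilot wild type, the deletion and empty host first, confirming that bright and dark cells separate and agree with patching.
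- Before making all eleven, also try two middling variants with parMR on a compatible low-copy vector and only parC on the reporter, adjusting expression until wild type is fully stable. Keeping the genes beside their centromere can hide defects in mini-F, though R1 may differ. If splitting them separates variants better, rank that way and report native-locus rates too.
- Grow four transformants each with selection, then dilute 1:1,000 daily in a deep-well block, giving ten generations per passage. Omit antibiotic during passaging, except for any supply vector.
- Sample at 0, 20, 40 and 60 generations. Fix in 2% formaldehyde, wash and refrigerate until your slot.
- Rank by the slope of log fraction positive against generations, over three runs with both controls. Call it an apparent loss rate, since it includes any growth advantage of plasmid-free cells.

This should fit your budget unless instrument fees are steep. If GFP is too dim or noticeably slows growth, switch to blue/white in a Lac-negative host and count 500 to 1,000 colonies per sample from photographs. Building the GFP parent now would give the student a useful head start.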